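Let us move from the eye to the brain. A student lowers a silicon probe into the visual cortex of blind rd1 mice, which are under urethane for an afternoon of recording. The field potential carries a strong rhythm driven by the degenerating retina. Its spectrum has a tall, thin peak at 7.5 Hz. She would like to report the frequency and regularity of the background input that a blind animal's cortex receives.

Reporting those numbers would make the input seem too slow and far too regular. The probe is in the cortex, but the oscillator is in the retina, and the anaesthetic reaches both. Urethane pulls the rd1 rhythm down to around 7-8 Hz and sharpens it. Under ketamine/xylazine, the retinal peak lies at 10-15 Hz, as it does in isolated retina, and is about 5 Hz wide instead of 1 Hz. Paralysis and ventilation do not account for the difference.

So she should record new animals under intraperitoneal ketamine at 87.5 mg/kg and xylazine at 10 mg/kg, giving 10% ketamine supplements before the hour is up. She should leave out diazepam, which nearly abolishes the rhythm. Then she averages spectra from clean five-second epochs and fits log power with an aperiodic background plus Gaussians. The mean is her frequency, and 2.355 standard deviations is her width.

The direct evidence is thin and does not cover awake mice, so a simultaneous corneal recording is a useful check. Her existing files show that an oscillation is present, but she must not pool them with the new ones.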